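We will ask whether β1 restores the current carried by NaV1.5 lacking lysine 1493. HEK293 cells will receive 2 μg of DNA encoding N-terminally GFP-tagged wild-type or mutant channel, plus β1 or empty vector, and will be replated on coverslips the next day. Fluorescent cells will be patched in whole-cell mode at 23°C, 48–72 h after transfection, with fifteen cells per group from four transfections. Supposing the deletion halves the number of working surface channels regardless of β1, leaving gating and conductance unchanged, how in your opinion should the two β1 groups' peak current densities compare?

Peak current density is the product of working channels per unit of membrane, peak open probability and single-channel current. With gating and conductance unchanged, it follows channel number. If the experiment gave a wrong ratio despite bright cells, good seals and normal empty-vector groups, the fault would have to lie in something those checks do not reveal.

One candidate is the GFP tag, which could alter expression or surface delivery and is present in every group. However, any proportional effect shared by both constructs cancels in the ratio. To hide a twofold deficit, the tag would have to favor the mutant about twofold. N-terminally tagged NaV1.5 forms functional channels, and nothing here suggests such a selective interaction with a deletion in the III–IV linker. The stipulated halving also already describes the channels that reach the surface.

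Another candidate is the voltage clamp, since a good seal does not guarantee control of a large sodium current. As a rough example, 5 nA through 4 MΩ of uncompensated series resistance gives a 20 mV error, distorting the larger wild-type currents more and potentially compressing the difference. Routine 80% compensation reduces this to about 4 mV, against 2 mV for the mutant. Near the broad maximum of the current–voltage curve, that is far too little to erase a twofold difference.

The mutant plus β1 group should therefore show about half the peak current density of wild type plus β1, with the same voltage dependence and kinetics. For illustration, −300 pA/pF in wild type would correspond to about −150 pA/pF in the mutant, subject to cell-to-cell scatter. β1 might raise both currents above their empty-vector values, but the mutant-to-wild-type ratio would remain near 0.5, meaning that β1 does not correct the defect.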